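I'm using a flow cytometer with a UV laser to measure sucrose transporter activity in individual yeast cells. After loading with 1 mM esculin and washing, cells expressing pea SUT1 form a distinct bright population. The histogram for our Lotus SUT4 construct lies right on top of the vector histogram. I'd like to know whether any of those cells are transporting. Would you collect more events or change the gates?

I would change the loading solution. A cytometer still depends on how much dye enters each cell, and at 1 mM an active low-affinity transporter may import too little to shift the histogram at all. Your SUT1 cells are bright at a dose suited to their higher affinity.

Load with 8 mM esculin in 25 mM citrate at pH 5, shaking for an hour at 30 °C, and wash twice. That condition is borrowed from limited bulk measurements on potato SUT4, and it has not worked uniformly in other hands. Check it on your instrument by including fully dissolved 1, 2 and 4 mM solutions too. Hold gates and detector settings fixed, and compare median fluorescence with vector cells loaded at each dose.

When you have a repeatable shift, load again in the presence of 20 mM sucrose, glucose or sorbitol. Specific uptake should slide partway back with sucrose and much less with the others. If the histograms still overlap at 8 mM, check plasma membrane localization and test radiolabelled sucrose.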